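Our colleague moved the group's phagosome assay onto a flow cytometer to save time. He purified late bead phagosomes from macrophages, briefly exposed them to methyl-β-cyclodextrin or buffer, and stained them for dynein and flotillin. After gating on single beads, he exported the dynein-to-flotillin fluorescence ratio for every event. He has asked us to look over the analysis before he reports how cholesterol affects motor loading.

Dividing by a membrane marker is the customary correction, but it fails when the treatment removes that marker. Cyclodextrin can strip roughly half the flotillin while dynein stays attached, so the ratio falsely doubles. Rab7, dynein's recruiter, falls similarly and is no substitute.

Each single-bead event already represents one organelle. He should subtract background and report each channel separately across a dose series, confirming extraction with filipin. Because findings vary between groups, he should verify retention on linear-range blots, matching samples by optical density at 600 nm against bead standards.

Total fluorescence also misses the loss of dynein clusters, which could stop transport with every motor present. He should trace confocal intensity around at least 20 coded phagosomes per condition. A steady mean with a smaller within-trace standard deviation suggests spreading.

Any transport claim needs motile fraction, speed and stall duration, with treated motor-coated beads controlling for direct inhibition. Attributing a defect to spreading further requires dispersing clusters another way, for example with purified lipophosphoglycan, and confirming that cholesterol, Rab7 and dynein remain.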